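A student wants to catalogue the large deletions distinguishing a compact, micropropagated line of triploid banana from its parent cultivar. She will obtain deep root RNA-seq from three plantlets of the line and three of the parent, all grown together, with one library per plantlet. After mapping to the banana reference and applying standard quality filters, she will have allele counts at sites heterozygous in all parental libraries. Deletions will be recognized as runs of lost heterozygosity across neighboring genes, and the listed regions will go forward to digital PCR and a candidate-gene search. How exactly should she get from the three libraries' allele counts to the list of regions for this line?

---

I'd start with what losing one copy does in a triploid. A heterozygous site has two copies of one allele and one of the other. Deleting the single copy removes heterozygosity, while deleting one of the pair moves the ratio towards equality. A real deletion should therefore contain lost sites interspersed with retained ones, and demanding an unbroken run would miss it.

The tempting next step is to pool the three libraries, or require all three to agree. That assumes the plantlets share one genome. But a micropropagated line keeps mutating as it multiplies, and banana shoots arise from multicellular meristems in which different lineages can persist, compete and sort into different offspring. Roots then sample only part of each plant. I think there is a substantial risk that these plantlets carry different deletions. Pooling would let an intact plantlet supply the missing allele, while requiring agreement would discard the same real event.

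Silencing can also remove an allele from RNA, but seldom across a long series of genes, and digital PCR will distinguish that, or copy-neutral loss, from deletion. She can afford to be inclusive.

So she should call regions in each library separately and take their union. As starting thresholds, I'd use sites with at least 30 reads in that library and a minor allele above 15% in every parent, scoring loss below about 2%. She should summarise by gene, then segment along chromosomes for an excess of losses spanning perhaps five or more genes, allowing heterozygous sites between them. Testing each parent against sites chosen from the other two will calibrate those cutoffs.

The final list should retain each plantlet's boundaries and label regions as found in one, two or all three. Shared regions are the best candidates for compactness, but all go to digital PCR, using root DNA from the individual plantlets that showed them.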